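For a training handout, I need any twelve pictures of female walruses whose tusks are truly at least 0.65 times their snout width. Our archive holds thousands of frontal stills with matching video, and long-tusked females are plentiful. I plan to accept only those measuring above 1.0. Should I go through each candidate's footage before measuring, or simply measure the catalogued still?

Taking a length from one view does invite error, since anything pointing partly at the lens appears shortened. Some of your tusks will surely read low, and in an age survey that would make the herd seem too young.

To do harm, however, the underestimated animals have to count toward your result. You need any twelve that qualify, and you aren't estimating their share of the herd. A foreshortened tusk that still measures above 1.0 is really longer yet, while one that drops below your cutoff only costs you a candidate you can easily replace.

Use the catalogued stills. Divide tusk length by snout width, keep those above 1.0, and stop when you have twelve.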